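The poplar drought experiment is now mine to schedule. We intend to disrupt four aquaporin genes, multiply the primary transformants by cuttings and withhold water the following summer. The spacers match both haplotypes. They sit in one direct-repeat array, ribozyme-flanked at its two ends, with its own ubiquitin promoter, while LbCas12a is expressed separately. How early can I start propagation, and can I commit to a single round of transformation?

Both dates depend on the first regenerants being finished knockouts. I notice that we're trusting a built-in activity to replace dedicated components. Two ways of doing a step can look interchangeable on paper and still give different yields in a living system, so a timetable shouldn't assume that they're equal.

Our built-in activity is Cas12a's cleavage of its array, and the omitted components are ribozymes between guides. Rice transformed with this kind of cassette can come through tissue culture with unedited alleles in most lines, for reasons unknown. If poplar does too, I'd spend months multiplying partial mutants, and crossing trees to finish the job would take years. Findings vary among labs, and poplar may not behave like rice, so I need to find out directly.

I'll put the extra time at the start. Rice reaches almost complete biallelic editing when a separate strong Pol II promoter is combined with hammerhead and HDV ribozymes on every crRNA. We have only the promoter, so the first calendar entry is Golden Gate assembly of four individually flanked guides. Both versions then go into the same transformation round, with matching spacers and at least 30 independent lines apiece. Next comes amplicon sequencing, with monoallelic and chimeric lines set aside. Propagation starts once I have lines confirmed biallelic at all four genes.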